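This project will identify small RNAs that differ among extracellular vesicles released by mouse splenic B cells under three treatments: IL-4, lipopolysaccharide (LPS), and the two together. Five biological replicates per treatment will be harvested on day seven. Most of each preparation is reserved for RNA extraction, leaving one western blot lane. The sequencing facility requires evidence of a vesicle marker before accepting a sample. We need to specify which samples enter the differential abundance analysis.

Each marker band arises from protein that the cells have packaged and released, and that packaging varies with treatment. Vesicles from IL-4-only cultures blot reliably for CD9 but not for CD81 or CD63. CD81 is strong once LPS is supplied, while CD63 is weak with LPS and strong with the combination. An entry requirement based on CD81 or CD63 would thus exclude samples by treatment and could remove the IL-4 reference group. Eligibility will rest on CD9 in all arms.

**Isolation.** Media will be clarified sequentially at 250 × g (5 minutes), 2,000 × g (15 minutes) and 10,000 × g (30 minutes), then pelleted at 118,000 × g (70 minutes). Cell-free medium will be treated identically to reveal serum-derived CD9.

**Pilot.** Because the expected profile is qualitative and not widely confirmed, the antibody will first be checked on one extra preparation per arm. If fewer than 10 µg are available per sample, this step will also set the minimum load. Any change in mouse age, stimulus or culture duration will prompt a comparison of all three tetraspanins.

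**Blotting.** Approximately 10 µg will be separated in non-reducing SDS buffer alongside lysate and the medium control, with loading verified by Ponceau. Membranes will be split near 50 kDa and probed for mouse CD9 (22–27 kDa) and the debris marker calnexin (about 90 kDa).

**Inclusion.** A sample qualifies when CD9 is clearly above the medium control and calnexin is undetectable, on a blot whose lysate is calnexin-positive. A CD9-negative sample will be excluded only after a known positive confirms that detection works. Undetected CD81 or CD63 will never disqualify an IL-4-only sample.

**Downstream analysis.** Exclusions will be reported by arm before RNA counts are compared. Since the blot criteria are not validated predictors of sequencing quality, libraries will undergo their own quality checks.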